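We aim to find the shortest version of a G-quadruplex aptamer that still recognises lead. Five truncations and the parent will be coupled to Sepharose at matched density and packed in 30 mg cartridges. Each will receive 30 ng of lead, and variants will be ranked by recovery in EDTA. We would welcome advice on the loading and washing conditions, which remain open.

The ranking assumes that a trace substance stays only where you designed it to stay. Yet its surroundings offer so many low-affinity contacts that they can compete with the intended site. Even pyranine, a water-loving dye, releases protons unusually slowly inside lipid vesicles, probably through association with a membrane that it was expected to ignore.

Every one of your variants retains a charged backbone and a support, however badly its fold is damaged. Lead caught there would narrow the differences, and you could select a short sequence that recognises nothing.

Avoid dilute buffer or dilute sodium chloride, in which these sorbents retain divalent metals without needing the right sequence. Specify 5 mM MgCl₂ alone at pH 6.0 to suppress that background. Condition with 5 mL, load 1 mL after checking its pH, and wash with a full 5 mL, all at 4 °C. Elute at room temperature with three 250 µL portions of 1 mM EDTA at pH 6.0, pausing seven minutes each time. Add a poly-T cartridge, and rank the truncations only once the parent returns around 80% of the lead and poly-T around 10%.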